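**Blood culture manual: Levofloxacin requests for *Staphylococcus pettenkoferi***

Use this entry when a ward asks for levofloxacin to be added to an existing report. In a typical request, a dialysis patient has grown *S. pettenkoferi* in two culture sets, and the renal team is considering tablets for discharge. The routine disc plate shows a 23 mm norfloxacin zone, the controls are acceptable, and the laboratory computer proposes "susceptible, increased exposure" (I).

1. **Compare the diameter with the species' usual 36 mm.** The computer checks only the genus cutoff of 17 mm, which resistant isolates of this species can comfortably exceed. A 23 mm zone is markedly reduced, however good the controls are.
2. **Withhold the proposed result and measure the levofloxacin minimum inhibitory concentration (MIC).** Do this for passing zones below about 30 mm. For bloodstream or bone treatment, consider it at any diameter, since missed resistance is costly.
3. Interpret the MIC using EUCAST version 15, because a small zone alone does not prove resistance. Values over 1 mg/L are resistant, while those over 0.001 through 1 mg/L are I.
4. Recheck conflicting results by a second method, such as a gradient strip after microdilution, to exclude technical error. Confirmed resistance replaces the computer's suggestion.
5. If no MIC is obtainable, issue "not determined" with an explanation, so the ward does not assume activity.
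6. Periodically graph this species' zones against MICs, counting each patient once. Evidence for the 30 mm trigger is thin, so adjust it towards the bottom of the main cluster.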